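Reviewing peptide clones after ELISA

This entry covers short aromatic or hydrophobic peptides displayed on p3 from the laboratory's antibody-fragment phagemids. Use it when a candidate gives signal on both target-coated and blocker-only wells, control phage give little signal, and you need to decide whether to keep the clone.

1. Postpone rejection. The peptide and long tagged linker may cause background jointly, which control phage cannot reveal.
2. Reclone with only three alanines before p3, removing the tags and amber codon. This changes the linker while preserving the peptide.
3. Titrate both formats and their peptide-free controls on target and blocker. Match virion concentrations so that dose cannot explain differences.
4. Adopt the short format if background falls and target binding remains. Always check, because supporting evidence is thin.
5. Investigate plastic or blocker binding if background persists, since shortening cannot cure intrinsic stickiness.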